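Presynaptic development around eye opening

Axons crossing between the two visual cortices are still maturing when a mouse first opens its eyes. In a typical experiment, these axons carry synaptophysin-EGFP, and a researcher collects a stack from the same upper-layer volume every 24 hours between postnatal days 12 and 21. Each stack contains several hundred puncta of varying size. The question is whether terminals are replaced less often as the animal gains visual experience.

The customary analysis, borrowed from spines, matches objects between days, but it records a punctum that has merely moved as both eliminated and newly formed. At these ages, puncta move, split and merge over minutes, and mobile ones may cover tens of micrometers in an hour. Large puncta also move, so discarding small ones does not remove the error. Travel lessens with age, which can make turnover appear to fall.

Use the daily series to measure density instead. Count the same volume in 3D with unchanged settings, omitting sessions affected by bone regrowth or altered punctum brightness. Compute D = count/volume, and plot 100 × (D₂ − D₁)/D₁ for each field. This is net change and cannot reveal balanced replacement.

Reserve individual tracking for movies taken at each age, with 30-second intervals for up to 30 minutes. These yield the mobile fraction in each size class and the rates of splitting and merging. Hourly travel is an extrapolation from limited evidence, so use the movies to check displacement in your own preparation.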